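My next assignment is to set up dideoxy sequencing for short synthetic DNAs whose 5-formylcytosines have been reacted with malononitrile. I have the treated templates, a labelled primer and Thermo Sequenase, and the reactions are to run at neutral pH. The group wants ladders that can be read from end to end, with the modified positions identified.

First I need the enzyme to get past each adduct. Treating it as T and supplying more dATP would backfire, because A insertion causes a pause that puts truncated products in every lane. G also goes in at pH 7.0 and gives cleaner read-through.

The share receiving A is roughly 1.7[dATP]/(1.7[dATP] + [dGTP]). That means about 60% at equal concentrations and 30% with fourfold excess dGTP. The factor is borrowed from KlenTaq, so I shouldn't quote these as stall fractions.

I'll therefore mix 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, then incubate at 60 °C for two hours. Separate tubes get 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP.

Some ddGTP termination could make the adduct look like C. I need a fifth tube with 112.5 µM 3,7-dideaza-ddATP, possibly custom made, and a terminator-free control. Only strong fifth-lane bands above that background will count. Support for all this is qualitative and thin, so I'll try a known template first.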